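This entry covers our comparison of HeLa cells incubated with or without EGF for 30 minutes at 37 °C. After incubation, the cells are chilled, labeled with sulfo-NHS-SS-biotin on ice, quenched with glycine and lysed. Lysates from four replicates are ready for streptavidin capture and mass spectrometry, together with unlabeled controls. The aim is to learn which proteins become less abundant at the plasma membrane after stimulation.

When cells are labeled, warmed and then stripped with MesNa, surviving surface biotin can pass for uptake. That design calls for a never-warmed, stripped control and sometimes a free streptavidin block, which needs local testing because labs' results are mixed. Here the label goes on after the incubation, in the cold, so surface biotin is the intended signal. Proceed with ordinary capture.

1. Clear the lysates at 18,000 × g for 10 minutes, because debris adds background. Keep reductants out, since they cleave the linker.
2. Take equal amounts of protein and dilute 1:4 in PBS with protease inhibitors, so that inputs are comparable and protected.
3. Bind to streptavidin beads, then wash with detergent and high salt to remove loosely attached proteins.
4. Elute with 150 mM MesNa in PBS with 0.1% Triton X-100, which releases proteins by cutting the disulfide.
5. Exclude proteins recovered equally from unlabeled cells, because their binding does not depend on labeling.
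6. Compare stimulated with unstimulated intensities across replicates. Report decreases as surface loss, since shedding or reduced delivery can contribute alongside endocytosis.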